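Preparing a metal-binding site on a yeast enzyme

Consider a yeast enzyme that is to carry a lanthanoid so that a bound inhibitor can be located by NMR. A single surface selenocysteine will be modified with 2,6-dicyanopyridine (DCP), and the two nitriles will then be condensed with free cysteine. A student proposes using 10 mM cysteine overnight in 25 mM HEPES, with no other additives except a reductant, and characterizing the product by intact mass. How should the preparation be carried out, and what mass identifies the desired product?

A large molar excess and a long incubation do not ensure that this condensation finishes. On the protein GB1, 10 mM cysteine converts neither nitrile overnight in the absence of salt. With 300 mM NaCl it converts only one, and the second commonly persists at cysteine concentrations below about 100 mM. By contrast, 0.5 M cysteine with 300 mM NaCl converts both within 30 minutes.

The concentrated recipe also gives nearly complete conversion on ERp29 and maltose binding protein, including at selenocysteine sites. How strongly the yeast enzyme will respond to salt is hard to predict, so the sensible starting point is the full recipe.

1. Attach DCP to the protein. Extra salt does not accelerate this step.
2. Remove excess reagent by exchanging into 50 mM Tris-HCl, pH 7.5, containing 300 mM NaCl. Keep an aliquot as the mass reference.
3. Prepare the condensation with final concentrations of 0.5 M cysteine, 300 mM NaCl, 50 mM Tris-HCl, 10 mM TCEP and 50 µM protein. The TCEP prevents cystine from precipitating. Bring the reagents to pH 7.5 before adding the protein, and check the pH of the final mixture.
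4. Incubate for 30 minutes at 25 °C.
5. Desalt a small portion and measure its intact mass alongside the reference. Each cysteine adds 104 Da. An unchanged mass therefore means no condensation, +104 Da means a half-built tag, and +208 Da identifies the finished product.
6. After confirming conversion, exchange the bulk sample into the measurement buffer and add the lanthanoid.

The order of the last two steps matters, because exchanging early removes the cysteine and salt while nitriles could still be unreacted. The student should replace the overnight incubation with the 30-minute concentrated reaction and begin the inhibitor measurements only when the enzyme shows the 208 Da gain.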